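A pharmacologist might reasonably expect that removing ninety percent of a receptor would remove ninety percent of its signal. With US28, a receptor that is active without any trigger, about half the signal remains. A small amount probably keeps the cell's relay machinery almost fully busy, so depletion makes the receptor seem unimportant.

Microbiologists meet something similar. A defective strain of the Lyme disease bacterium can reach normal numbers in immunodeficient mice, probably because numbers level off in so hospitable a host. Start with fewer bacteria and its handicap becomes obvious. In each case, the measurement appears to run out of range before the biology does.

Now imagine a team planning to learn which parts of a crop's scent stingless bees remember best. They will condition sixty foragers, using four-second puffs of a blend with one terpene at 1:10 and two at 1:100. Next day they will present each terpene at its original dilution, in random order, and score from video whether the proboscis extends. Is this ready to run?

The weak point is the pairing of a powerful prompt with an answer that cannot exceed yes. Once modest activity is enough to succeed, additional activity becomes invisible. A slight memory may act like the remnant of receptor, while a strong puff helps it along as the large inoculum helps the defective bacterium. The team could report three equally memorable compounds when the bees chiefly learnt one.

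Honeybees give grounds for this suspicion, although the evidence comes from just one trio of odorants. Their unequal learning stays hidden at training dilutions of 1:10 and 1:100, and shows at 1:1000. Before starting, the team should therefore pilot every terpene at 1:1000 too, tenfold below the weakest training concentration, working from weakest to strongest. Separate bees should be checked for their ability to learn and distinguish such faint odours. If all three still match the blend, dilute further, and if responses to all three vanish, try a level between 1:100 and 1:1000.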